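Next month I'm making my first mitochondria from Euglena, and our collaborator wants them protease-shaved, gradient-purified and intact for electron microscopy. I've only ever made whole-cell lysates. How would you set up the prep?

I'd break the cells gently, shave the crude mitochondria, then run the gradient to remove protease and debris. Use a bleached strain if the project allows, since chloroplast fragments contaminate badly, and plan two practice runs from these starting conditions.

- Harvest 1 to 2 L of late-log cells. Work cold in 250 mM sucrose, 20 mM HEPES and 1 mM EDTA, pH 7.4, without detergent or protease inhibitors.
- Grind briefly with glass beads, because the pellicle resists Dounce homogenisation. Stop at roughly 70% breakage under the microscope.
- Clear cells and white paramylon twice at 1,000 × g for 5 minutes, then pellet mitochondria at 10,000 × g for 15 minutes.
- At 1 mg/mL protein, try 0, 10 and 50 µg/mL trypsin for 15 minutes on ice. Stop with a tenfold excess of soybean inhibitor.
- Spin through isotonic 18/30/50% Percoll steps at 40,000 × g for 45 minutes, brake off. Shaving can make intact mitochondria band lower, probably by releasing attached buoyant membranes, so check the 30/50% interface. Euglena mitochondria may not shift, so run the untreated sample alongside, keep every fraction and assay succinate dehydrogenase.
- Dilute tenfold and wash twice, because Percoll shows up in EM. Fix immediately in 2.5% glutaraldehyde in isotonic buffer, without freezing.

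Have your collaborator examine shaved and untreated practice samples to choose a dose that preserves the outer membrane. If both look damaged, grind less or try a French press at low pressure.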